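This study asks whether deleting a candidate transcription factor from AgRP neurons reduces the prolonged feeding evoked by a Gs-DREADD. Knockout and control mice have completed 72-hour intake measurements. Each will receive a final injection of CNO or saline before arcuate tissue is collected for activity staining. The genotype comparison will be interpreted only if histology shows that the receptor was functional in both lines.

Receptor function will be judged by phosphorylated CREB (pCREB). In these neurons, Gs can drive feeding without the c-fos induction that Gq produces, so a c-fos criterion could wrongly invalidate both lines. Fed mice will be perfused two hours after morning dosing (CNO at 1 mg/kg intraperitoneally). Within each genotype, per-mouse percentages of reporter cells containing pCREB will be compared against saline, with power based on pilot pCREB data. Absent c-fos will never justify exclusion. Because supporting evidence is limited, the pilot will examine both markers.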